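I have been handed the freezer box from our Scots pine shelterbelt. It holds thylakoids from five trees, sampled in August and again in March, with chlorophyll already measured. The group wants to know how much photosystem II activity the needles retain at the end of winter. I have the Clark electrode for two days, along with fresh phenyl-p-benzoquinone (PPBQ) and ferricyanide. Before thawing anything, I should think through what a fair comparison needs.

My electrode reports production minus consumption, and pine thylakoids consume oxygen in the light, especially after cold acclimation. The acceptors won't prevent that, and a dark baseline can't capture it. In air-saturated buffer, my August traces could bend over early and my March traces could run backward, so I would exaggerate the winter loss.

I need to starve that uptake of oxygen. I'll close the calibrated chamber on buffer containing 250 µM PPBQ and 500 µM ferricyanide, then bubble nitrogen until it reads zero. Next I'll add thylakoids in darkness. They bring oxygen with them, so I must keep bubbling until it reads zero again, which should take about ten seconds. Then I'll stop the gas, seal without bubbles and promptly illuminate for 60 seconds, treating both months identically.

Since evolved oxygen can restart the uptake, I'll fit an early linear stretch and report that rate and the one-minute yield per unit chlorophyll as net values. I'll also run matched aliquots in air, where lower or reversed traces would confirm the interference.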